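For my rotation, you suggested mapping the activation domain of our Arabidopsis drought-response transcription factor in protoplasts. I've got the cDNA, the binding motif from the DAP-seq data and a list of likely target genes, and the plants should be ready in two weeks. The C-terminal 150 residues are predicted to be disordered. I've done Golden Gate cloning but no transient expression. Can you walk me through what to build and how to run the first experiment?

I'd fuse fragments to the GAL4 DNA-binding domain, so your endogenous factor can't interfere. Build these by Golden Gate:

- Make 35S-driven, tagged fusions of full length, the C-terminal 150 residues, the remainder and three overlapping 70-residue tail pieces.
- Include GAL4 alone and GAL4-VP16 as controls.
- Use a 5xUAS firefly reporter and constitutive Renilla.

Follow the Yoo, Cho and Sheen protocol with unstressed, four-week-old leaves. Mix 20,000 protoplasts in 100 µl with 10 µg clean DNA (5:4:1 effector, reporter, Renilla), add 110 µl 40% PEG 4000/calcium solution for ten minutes, wash, and read triplicates after 16 hours.

Practise with GFP first, aiming for 50% transfection. Blot inactive fusions, and try 10 µM ABA if everything but VP16 is silent. Later, confirm by deletion in the native factor on a target promoter.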